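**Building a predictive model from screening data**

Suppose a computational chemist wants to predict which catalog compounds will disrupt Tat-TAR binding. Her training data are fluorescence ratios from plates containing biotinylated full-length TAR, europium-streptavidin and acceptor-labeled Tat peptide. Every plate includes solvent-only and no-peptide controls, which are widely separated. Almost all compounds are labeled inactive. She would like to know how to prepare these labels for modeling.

The telling detail is that streptavidin supplies the signal, yet no control contains a competitor. In Tat-TAR TR-FRET, biotin-streptavidin detection on either partner can yield abundant signal unrelated to the binding site. Full-length RNA can add more. True inhibitors may therefore be labeled inactive, and a model will learn those errors.

The labels must first be validated at the bench. The readout is R = emission at 665 nm / emission at 615 nm. In a specific assay, R falls toward the no-peptide baseline when the labeled RNA lacks its bulge or the labeled peptide has its arginines substituted. Some signal may persist with mutant RNA. Unlabeled wild-type partners also lower R, whereas unlabeled mutants do not. These controls decide the matter, since the warning about streptavidin derives from just one interaction in one buffer.

Failure means remeasuring with a different tag or RNA length. The preferred design combines a short 5′-Cy5 hairpin, europium anti-FLAG and an N-terminally FLAG-tagged binding motif with a few native residues on its flanks. Its signal is modest but responds to competition. It must pass the same controls before optimization.

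The partners are then cross-titrated, starting near 50 nM each. Antibody is titrated separately, starting near 2.5 nM, because oversupply reduces the response. Compounds and partners stand for 30 minutes, antibody is added, and reading follows 30 minutes later. Uninhibited and competitor-treated wells provide Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|, which should exceed 0.5.

Finally, positives are examined by gel shift and in cells for Tat-dependent transcription, Tat-independent transcription and viability. Only a small minority will work in cells. Biochemical and cellular labels should remain separate in the training set, because a compound that is far stronger in cells may inhibit something else, such as a transcriptional kinase.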